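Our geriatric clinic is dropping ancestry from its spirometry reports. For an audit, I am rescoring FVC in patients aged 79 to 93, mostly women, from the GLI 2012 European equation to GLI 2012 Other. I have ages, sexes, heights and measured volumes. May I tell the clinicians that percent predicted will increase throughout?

Yes, tell them it will increase, and rescore each patient as 100 × measured FVC / Other prediction. Reversals in old age arise when a pooled reference is refitted to data whose group mix changes with age. That apparently explains why GLI 2023 overtakes European FVC predictions at around 78 in women and 91 in men. You are moving to GLI 2012 Other, which averages the four groups and keeps their shared age curve. Its prediction stays proportionally below the European one, even for your oldest patients.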